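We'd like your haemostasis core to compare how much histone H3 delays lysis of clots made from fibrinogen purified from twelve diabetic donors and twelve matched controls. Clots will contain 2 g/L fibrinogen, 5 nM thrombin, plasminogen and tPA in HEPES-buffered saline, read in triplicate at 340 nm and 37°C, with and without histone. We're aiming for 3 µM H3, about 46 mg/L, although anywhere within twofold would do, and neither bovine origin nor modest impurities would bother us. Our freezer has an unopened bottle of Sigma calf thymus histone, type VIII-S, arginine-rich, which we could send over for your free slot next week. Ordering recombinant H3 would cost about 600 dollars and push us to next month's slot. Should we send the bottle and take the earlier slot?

Bovine origin is no obstacle, since H3 is essentially identical in cattle and humans, and an unopened frozen bottle gives little reason to suspect deterioration. Salt and moisture would lower the dose obtained by weighing, but are unlikely alone to exceed a twofold tolerance. Histones can alter clot turbidity, but that applies equally to recombinant H3, and lysis times are normally measured against each clot's own maximum.

The conversion of 46 mg/L to 3 µM is correct for a protein of about 15.3 kDa, provided the powder is H3. That is the part nobody has measured. "Arginine-rich" describes a fraction obtained by differential extraction, and does not specify its H3 content. H4 is also arginine-rich, and such fractions can carry other histones and cleavage products. Modest contamination is acceptable, but if intact H3 made up less than half the material, the dose would fall below the stated range and most of the added protein would be something else.

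The assay would not reveal this. Other histones can also affect fibrin structure and lysis, so a mixture could give a convincing delay, tight triplicates and even a difference between donor groups, all wrongly attributed to H3. Using one bottle throughout keeps the comparison fair without establishing which protein is responsible, and adding more powder would raise the other components too.

This is a risk rather than evidence that the bottle is unsuitable, and it can be examined in an afternoon without using any donor fibrinogen. A gel should show with good confidence whether H3 predominates, which is all the precision required, so paying 600 dollars and losing a month now would be premature.

Send the bottle and take next week's slot, with a few micrograms run beforehand on a reducing 15 to 18% SDS gel, Coomassie stained, beside a core histone sample or a nuclear acid extract. Proceed if intact H3 is clearly the majority species, and otherwise order recombinant H3 for next month.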